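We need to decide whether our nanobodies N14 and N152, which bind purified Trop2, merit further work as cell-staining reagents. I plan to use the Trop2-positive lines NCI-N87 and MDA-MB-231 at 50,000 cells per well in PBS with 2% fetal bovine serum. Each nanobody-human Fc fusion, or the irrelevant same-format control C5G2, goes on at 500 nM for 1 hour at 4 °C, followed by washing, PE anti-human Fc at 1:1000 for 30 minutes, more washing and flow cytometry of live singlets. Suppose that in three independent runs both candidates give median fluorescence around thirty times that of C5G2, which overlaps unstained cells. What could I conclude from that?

From the cell's side, the harshest moment is probably detachment, when protease could clip surface Trop2. The cell then spends roughly two hours cold in dilute serum, with endocytosis and membrane turnover largely stopped, so bound nanobody stays accessible to the secondary. During washes, the bivalent fusion's two arms help it stay attached. Clipping, internalisation and dissociation would all reduce staining, and a thirtyfold signal shows that none was large enough to matter. Cells that become leaky and sticky along the way are excluded by your live gate.

During the first hour, each cell is bathed in roughly 40 µg/mL of fusion protein. Assuming 100 µL and up to a million Trop2 molecules per cell, that is an excess of several hundredfold or more, enough to reveal weak interactions too. Could the cell simply be holding the Fc or the secondary? These epithelial lines are not expected to carry appreciable surface Fc gamma receptors, and C5G2 receives identical treatment yet overlaps unstained cells, so that explanation fails.

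The control cannot exclude a candidate's own binding loops sticking to another surface molecule. However, that would have to supply most of a large signal on two different lines, for two nanobodies already known to bind purified Trop2. It is possible for an individual clone, but much less likely than recognition of Trop2 itself.

You could conclude that both N14 and N152, as Fc fusions, reproducibly stain live Trop2-positive cells through their nanobody domains, most likely by binding native surface Trop2, and that both merit further work. A single 500 nM concentration does not rank their affinities or establish performance as monomers or on fixed cells. The natural next steps are a titration to find a working concentration and a Trop2 knockout or negative line to confirm specificity.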